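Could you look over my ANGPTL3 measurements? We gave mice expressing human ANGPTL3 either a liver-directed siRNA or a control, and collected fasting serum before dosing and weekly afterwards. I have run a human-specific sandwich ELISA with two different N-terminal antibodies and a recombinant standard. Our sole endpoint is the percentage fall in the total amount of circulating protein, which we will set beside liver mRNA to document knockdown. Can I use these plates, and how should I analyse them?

Yes, your plates suit the job. This kind of ELISA misleads when its reading is taken as the amount able to inhibit endothelial lipase. That activity requires trimers, while human serum appears to contain mostly monomer, and measuring trimers calls for the same monoclonal in capture and detection. Your endpoint is total abundance, so counting both forms is exactly what you need.

Fit the standards with a four-parameter logistic curve, correct for dilution, and check duplicate agreement and the controls on each plate. Rerun high samples at greater dilution. Flag those below the quantification limit instead of entering zero, which would exaggerate knockdown.

For each mouse and week, calculate percentage reduction as 100 × (1 − concentration/baseline concentration). Compare the groups using log concentrations in a mixed model with treatment, time, their interaction and a random effect for mouse. Present the control-adjusted reductions with confidence intervals, and plot them beside liver mRNA from the matching time point. Label the outcome as reduction in total serum ANGPTL3.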